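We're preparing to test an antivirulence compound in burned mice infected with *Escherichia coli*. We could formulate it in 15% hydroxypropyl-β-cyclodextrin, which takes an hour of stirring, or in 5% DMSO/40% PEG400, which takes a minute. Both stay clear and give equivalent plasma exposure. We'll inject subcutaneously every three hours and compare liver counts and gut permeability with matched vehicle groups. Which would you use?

The usual worry would be unequal drug delivery, but your equivalent exposures dispose of that.

You are also choosing what your control animals receive all day. If a supposedly passive component already produces the intended change, the real intervention has little left to show. There's a mouse line in which the DNA inserted to allow deletion of Atf4 wrecks the gene by itself. Its controls already lack the protein, so deleting the gene appears to accomplish nothing.

A protective solvent would do that to your study, giving you partly treated controls and an underestimate of the compound.

I'd start with cyclodextrin. PEG400 at 40% stops *Pseudomonas aeruginosa* growing, and with 5% DMSO it can reduce organ counts, inflammation and gut leakage even when injected far from the infection. The animal evidence is limited, and for *E. coli* it's only grounds for suspicion. Still, a matched group couldn't recover a masked effect, so inactivity matters more than quick dissolution.

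Cyclodextrin needs checking too. Grow your strain with and without it, keeping nutrients equal and watching for slowing. Then pilot it against equal-volume saline in infected mice on your full schedule. Use it if both readouts shift little relative to the expected drug effect, and retain saline and vehicle groups.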